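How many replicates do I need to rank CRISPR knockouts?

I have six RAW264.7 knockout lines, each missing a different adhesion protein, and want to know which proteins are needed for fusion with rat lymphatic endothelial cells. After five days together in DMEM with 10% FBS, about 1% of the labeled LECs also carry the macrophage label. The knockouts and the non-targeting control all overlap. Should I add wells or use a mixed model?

Take the serum away once the cells have attached. In 10% FBS even your control barely fuses, so a knockout has almost no signal to lose, and extra replicates will mostly measure background.

Combine macrophages and LECs at 1:2.5, in contact, in 5% FBS overnight. Give three washes of calcium- and magnesium-free DPBS, then five days in serum-free, low-glucose DMEM plus 10 mg/mL BSA (low-endotoxin and fatty-acid-free), with no growth factors. Score double-positives as a percentage of live, single, LEC-labeled cells. Your control may approach a third, but verify that first, because experience across LEC lines is thin.

Run 10% FBS wells as the floor, and serum-free wells with 10 µM TAK-242 as an inhibition control. Monocultures mixed at harvest reveal background. Also check each line's survival under starvation, and look for multiple intact nuclei in evenly double-labeled cells, since an engulfment defect could pass for a fusion defect.

Then normalize each knockout to its same-day control, and choose your replicate number from the variation between independent runs.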